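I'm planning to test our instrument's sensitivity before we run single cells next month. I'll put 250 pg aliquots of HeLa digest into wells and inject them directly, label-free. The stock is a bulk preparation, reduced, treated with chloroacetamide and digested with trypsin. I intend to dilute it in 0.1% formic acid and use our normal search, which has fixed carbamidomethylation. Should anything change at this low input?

Your plan is right as it stands. The case to watch for at this scale is a cell digested in one well with neither reduction nor alkylation. When single HeLa cells are prepared manually that way, cysteine peptides go undetected. There you would add dithiothreitol (DTT) to the mix, acidify and chill the digest, and search with unmodified cysteine. You would also compare wells with and without DTT, since the payoff varies between laboratories.

Your stock, however, has already been reduced and alkylated with chloroacetamide. Its cysteines carry permanent carbamidomethyl groups and cannot form disulfides, and diluting it to the amount in one cell does not alter that. DTT would have nothing to recover from those blocked residues. Searching with unmodified cysteine would actually cost you identifications, because the software would be looking for masses that your cysteine peptides no longer have.

Dilute the stock as you proposed, add no DTT, and run the sensitivity test with fixed carbamidomethylation switched on.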